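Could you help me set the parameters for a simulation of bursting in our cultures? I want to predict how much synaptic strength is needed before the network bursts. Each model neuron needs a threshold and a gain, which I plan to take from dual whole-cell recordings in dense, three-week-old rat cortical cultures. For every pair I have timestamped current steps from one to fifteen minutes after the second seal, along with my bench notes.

The customary choice is to fit the earliest sweeps with stable input resistance, but those can describe temporarily sensitized neurons. Approaching and sealing mechanically starts a calcium wave through nearby cells. Those that respond fire roughly a quarter more for the same current, with no change in resistance. A model built from them could burst too easily and underestimate the synaptic strength required.

1. Find each pair's last seal or approach in your notes, counting unsuccessful ones.
2. Fit threshold and gain from a fixed window starting ten minutes later. If too few recordings allow that, use an earlier common window, but nothing before five minutes.
3. Apply that cutoff to any spontaneous rates used to tune the model, even cell-attached rates obtained with bath solution in the pipette.
4. Vary synaptic strength in the model using these settled parameters.

The recovery time is only approximately known, so confirm that each cell's values have flattened by your window. Avoid rescaling early sweeps by a single factor, because many cells never respond and need no correction.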